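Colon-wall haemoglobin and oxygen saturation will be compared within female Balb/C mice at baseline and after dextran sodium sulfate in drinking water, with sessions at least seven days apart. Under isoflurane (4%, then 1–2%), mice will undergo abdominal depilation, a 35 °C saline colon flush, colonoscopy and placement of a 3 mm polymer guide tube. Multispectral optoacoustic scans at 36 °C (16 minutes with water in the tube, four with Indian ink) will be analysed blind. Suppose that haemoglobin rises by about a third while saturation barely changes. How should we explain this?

Each mouse is its own control, so I am asking what else has changed by the second scan. For one thing, it has already had a flush, a colonoscopy and a tube. Their immediate effects on blood flow, along with those of isoflurane, occur at both sessions and should largely cancel at matched temperatures and timings. Lasting injury would not cancel, but superficial damage to colonic epithelium heals within a few days. To explain this result, handling would have to leave a third more blood along the wall at least a week later. That seems unlikely without substantial trauma, which the next colonoscopy should show. Mice scanned repeatedly on plain water would test it directly.

I also wonder whether the same amount of light reaches the colon, since treated mice may lose weight. As a rough estimate, a 10% loss removes about half a millimetre of overlying tissue, which might raise the signal by 5–10%. Getting a third would take something like 1.5–3 mm. This could contribute, but probably not dominate, and I can check colon depth and a nearby reference tissue in the same images. Balb/C mice are albino, so depilation will not introduce skin pigment between sessions.

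Finally, blood in the lumen would also register as haemoglobin. The flush should remove most of it, although bleeding within the mucosa remains and is part of the disease.

I would therefore explain the rise as increased blood content in an inflamed colon wall, from dilated and congested vessels, with possible contributions from wall thickening and small haemorrhages. Saturation is a ratio, so it stays steady if oxygenated and deoxygenated haemoglobin rise together, as they can when supply keeps pace with demand. It does not exclude hypoxia in the epithelium, which this measurement cannot resolve. I would report a rise of about a third in haemoglobin signal, consistent with inflammatory hyperaemia, without claiming that it demonstrates new vessel growth.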